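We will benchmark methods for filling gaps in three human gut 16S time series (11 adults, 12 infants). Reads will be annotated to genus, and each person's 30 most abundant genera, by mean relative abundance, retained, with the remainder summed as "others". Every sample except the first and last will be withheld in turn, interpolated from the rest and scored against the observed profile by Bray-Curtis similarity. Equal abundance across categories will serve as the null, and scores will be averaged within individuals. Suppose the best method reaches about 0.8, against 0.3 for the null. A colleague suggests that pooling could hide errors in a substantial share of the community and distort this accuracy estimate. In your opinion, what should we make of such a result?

Your colleague's mechanism is real, because overestimating one pooled genus and underestimating another cancel within "others". Its size has a firm limit, though. For profiles summing to one, Bray-Curtis similarity is the sum, across categories, of the smaller of the observed and predicted abundances. Pooling can therefore raise a sample's score by no more than the share held by "others", and it reaches that limit only if the prediction gets the pooled genera entirely wrong.

To turn a true 0.6 into 0.8, the pool would need to hold at least a fifth of the reads, and realistically much more. Gut communities are very uneven at genus level, and you are choosing the top 30 separately for each person. As a rough estimate, these will cover 90 to 99 percent of reads in adults and usually more in infants. If the pool holds 5 percent and half of it is mispredicted, the inflation is about 0.025. A brief bloom could enlarge the pool in an occasional sample, but a large one tends to lift that genus into the top 30, and averaging within individuals dilutes the rest. Reporting each person's mean "others" share will make this bound explicit.

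The other consideration is that equal abundance is easy to beat, precisely because these communities are uneven. Simply using a person's average profile or previous sample would probably recover much of the gap between 0.3 and 0.8. That leaves the accuracy estimate intact, but those comparisons would be needed to claim that a sophisticated method adds much.

I would take the result at face value. The best method recovers about 80 percent of genus-level composition for a single missing sample, far better than the null, and pooling probably contributes a few hundredths at most. The score mainly describes abundant genera, so it says little about how well rare ones are recovered.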